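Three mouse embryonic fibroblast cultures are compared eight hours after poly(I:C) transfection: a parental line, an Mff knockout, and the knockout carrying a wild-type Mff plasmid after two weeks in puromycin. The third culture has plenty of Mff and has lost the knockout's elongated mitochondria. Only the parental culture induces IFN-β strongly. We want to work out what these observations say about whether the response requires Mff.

Let T be total Mff and p the fraction phosphorylated at the AMPK site, serine 146. An ordinary blot reports T, and pT favors fission, but MAVS signaling relies on the remainder, (1 − p)T. Stable expression can raise p, so protein and fission can return without IFN-β.

A fair rescue must therefore keep p low. Express wild-type Mff transiently for about 24 hours, or fix p at zero with stable S146A, then compare IFN-β against empty vector. This simplified model rests on limited evidence, so check phosphorylated over total Mff against parental cells.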